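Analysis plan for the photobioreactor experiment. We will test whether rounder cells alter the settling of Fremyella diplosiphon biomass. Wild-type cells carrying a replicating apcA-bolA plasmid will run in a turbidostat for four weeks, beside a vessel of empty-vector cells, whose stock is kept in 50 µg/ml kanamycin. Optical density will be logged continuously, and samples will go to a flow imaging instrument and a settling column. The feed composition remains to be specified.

The conventional choice would be to feed both vessels the stock kanamycin dose and accept a rising density trace as proof of health. However, the overexpressor may sustain less than a tenth of that dose, probably because selection raises plasmid copy number and BolA with it. An early trace can also look healthy at roughly fourfold more antibiotic than the culture can endure.

The provisional feed will therefore contain 3.5 µg/ml, with a reserve flask at 2 µg/ml. Because this ceiling comes from limited observations and may shift under reactor conditions, a pilot will cover twofold steps from 50 to about 1.6 µg/ml, including plasmid-free cells. Each will undergo several rounds of dilution and regrowth. After every round we will pellet a sample and count blue or pink supernatant as lysis.

Both vessels will receive one dose that permits sustained growth and plasmid retention without lysis. If it fails to suppress plasmid-free cells, we will use shorter runs from fresh inocula and verify the plasmid frequently. Settling data will count only where immunoblots confirm elevated BolA.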